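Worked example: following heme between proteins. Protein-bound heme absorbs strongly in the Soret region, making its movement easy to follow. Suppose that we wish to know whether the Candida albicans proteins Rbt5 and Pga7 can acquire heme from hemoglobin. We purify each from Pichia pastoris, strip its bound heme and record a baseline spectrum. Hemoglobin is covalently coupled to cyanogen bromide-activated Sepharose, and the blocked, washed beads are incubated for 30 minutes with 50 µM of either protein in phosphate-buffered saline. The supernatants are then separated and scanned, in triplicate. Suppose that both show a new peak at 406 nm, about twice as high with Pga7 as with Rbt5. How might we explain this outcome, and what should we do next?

I first ask whether heme could reach the supernatant without either protein's help, since leaked methemoglobin also absorbs near 406 nm. The loading isn't given, but roughly 5 mg of hemoglobin per mL of beads, at a tenth of the reaction volume, would supply 30 µM heme against 50 µM acceptor. Capturing 10 µM would give an absorbance near 1, whereas 1% leakage would give about 0.05. Uncoupled subunits can escape, but washing should have removed most of the loose ones. Leakage should also be similar in both tubes, so it explains the twofold difference poorly, though it could matter if the peaks are tiny.

What about spontaneous heme loss? Methemoglobin releases heme over minutes to hours, so some will come off within 30 minutes. Without an acceptor, however, globin rebinds it tightly, and free hemin gives a broad band nearer 385 nm. A substantial 406 nm peak therefore points to protein-bound heme. Capturing released heme still counts as acquisition, although it would not demonstrate active extraction.

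I also hesitate to turn peak height into affinity. With comparable amounts of donor and acceptor, either could become limiting, and a twofold gap could reflect transfer rate, extinction coefficient or how much protein survived stripping in a functional state.

My reading is that both proteins acquire heme from hemoglobin, with Pga7 probably taking up more under these conditions. Next I would run beads with buffer and with a protein that does not bind heme, and confirm by gel filtration that the 406 nm signal travels with Rbt5 or Pga7. Hemin titrations would give each preparation's capacity and extinction coefficient. I would then compare transfer time courses with a passive scavenger such as apomyoglobin, and test transfer between Rbt5 and Pga7 in both directions to see which holds heme more tightly.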